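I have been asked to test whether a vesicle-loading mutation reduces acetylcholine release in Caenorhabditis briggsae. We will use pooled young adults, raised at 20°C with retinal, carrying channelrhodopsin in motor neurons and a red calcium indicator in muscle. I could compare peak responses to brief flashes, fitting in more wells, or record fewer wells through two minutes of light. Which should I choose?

Either way I am watching the follower to judge the driver. A follower that needs only part of its usual drive will look fine after much of it has gone. I recall that aged mice can keep almost normal sound emissions from the ear with many outer hair cells missing. The reason is unsettled, though the remaining cells may be enough.

My peak could be equally forgiving, and I would report healthy release in a defective animal. In C. elegans, severe loading mutants can peak normally, probably thanks to more excitable muscle, but they fade early. For this species that is only a suspicion.

I will take the longer recording. With three independent replicates, I will collect a baseline and 120 seconds of stimulation, subtract the light offset and normalise to each trace's peak. A pilot will set the late scoring window, and evoked-current recordings should settle whether release is reduced. If the pattern carries over, the mutant's normalised trace should decline sooner, even with matching peaks.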